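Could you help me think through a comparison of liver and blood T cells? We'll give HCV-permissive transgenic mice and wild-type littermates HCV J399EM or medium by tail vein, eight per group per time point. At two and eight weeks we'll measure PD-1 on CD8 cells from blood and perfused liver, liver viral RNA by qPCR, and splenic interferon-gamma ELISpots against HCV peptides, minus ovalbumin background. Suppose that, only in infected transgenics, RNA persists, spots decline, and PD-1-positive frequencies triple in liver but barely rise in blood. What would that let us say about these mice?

I'll start with what the comparisons exclude. Wild-type mice given virus receive the same inoculum, so they control for input RNA lingering in the liver and for responses to the injection. Transgenics given medium control for the transgenes, for age, and for the normally higher PD-1 on liver T cells. Perfusion limits blood contamination, and any remaining blood would tend to shrink the difference between compartments. A pattern confined to infected transgenics therefore points to sustained infection.

Could it be peculiar to J399EM? A culture-adapted clone may differ from patient viruses in replication and epitopes, which would matter if I were generalising across HCV strains. But the question concerns these mice, and a response caused by this clone is still a real response in them, so that doesn't change my reading.

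I also wonder how far I can take PD-1. It marks recent activation as well as exhaustion, and the stain covers all CD8 cells, whatever their specificity. Splenic spots, meanwhile, can fall through contraction or migration to the liver as well as loss of function. Bystander activation is unlikely to be negligible in an infected liver, so this limits the mechanism I can claim, although the measured difference stands. With viral RNA persisting, I at least can't explain the declining spots by clearance.

I would conclude that these mice sustain HCV infection for eight weeks, with a waning splenic HCV-specific interferon-gamma response and an increase in PD-1-positive CD8 cells that is concentrated in the liver. Blood sampling would substantially understate that hepatic change. The pattern is consistent with local, antigen-driven T cell inhibition. To call it exhaustion of HCV-specific cells, I would want multimer staining and peptide restimulation of liver T cells, and to say that PD-1 maintains the infection, I would need a blockade experiment.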